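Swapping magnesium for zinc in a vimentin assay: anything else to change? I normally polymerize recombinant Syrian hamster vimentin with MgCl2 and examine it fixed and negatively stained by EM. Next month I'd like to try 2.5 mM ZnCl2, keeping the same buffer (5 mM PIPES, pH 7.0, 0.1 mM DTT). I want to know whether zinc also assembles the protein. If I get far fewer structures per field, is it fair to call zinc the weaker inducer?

No, and the thing to change is your readout. Zinc-treated hamster vimentin looks scarce and heterogeneous by fixed negative-stain EM. Yet zinc makes it associate reversibly in solution, and on glass it forms fibres long and thick enough for a light microscope. Counts per field won't give you a fair comparison with magnesium.

The most important step is to assemble it on the slide and leave it unwashed. Pipette 5 µL of 10 µM vimentin in your buffer onto the glass, add 5 µL of 5 mM ZnCl2, mix with the tip and put on a coverslip. That gives your 2.5 mM, although 500 µM works too. Look with differential interference contrast after 15 minutes at room temperature. You'll see fibres, but not how they are packed inside.

To show that they contain vimentin, treat 17 µM protein with a tenfold molar excess of FITC for 15 minutes. Desalt it, blend it 1:4 with unlabelled protein, set up the slide again and switch to fluorescence.

To see the zinc, include 1 mM Zinquin acid before covering, using 351/364 nm excitation and 450–520 nm emission. Both free and bound zinc light up. Run a second slide on which the fibres form first and then get 2 mM TPEN, followed by Zinquin. Chelation disorganizes the fibres and weakens the fluorescence.

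Back the images with a spin. Leave vimentin in 500 µM ZnCl2 for an hour, centrifuge for 30 minutes at 100,000 g and 4 °C, and compare what pellets with what stays in the supernatant. Filaments and aggregates both come down, so this tells you about association rather than shape.

As for the mismatch, fibres might adsorb badly or be lost in blotting and washing, or the glass, mixing or coverslip might shear irregular aggregates into fibres. The pellet result stands under either explanation.

Carry on with EM for magnesium, and answer the zinc question with unwashed slides plus pelleting.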